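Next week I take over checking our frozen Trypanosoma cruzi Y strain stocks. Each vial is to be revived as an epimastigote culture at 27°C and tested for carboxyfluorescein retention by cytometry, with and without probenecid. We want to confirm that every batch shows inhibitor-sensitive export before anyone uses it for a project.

I'll set the assay bath to 37°C first. At their 27°C culture temperature, probenecid pushes so few of these epimastigotes into the bright gate that I could reject a good batch. Warming raises that share about three- to eightfold.

Cells get 30 minutes with 5 µM carboxyfluorescein diacetate in glucose-containing RPMI, then 30 minutes in dye-free RPMI, both warm and both with 7.5 mM probenecid. A matching set stays at 27°C, and each set is gated against its own drug-free tube. Batches will pass or fail on the 37°C reading.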